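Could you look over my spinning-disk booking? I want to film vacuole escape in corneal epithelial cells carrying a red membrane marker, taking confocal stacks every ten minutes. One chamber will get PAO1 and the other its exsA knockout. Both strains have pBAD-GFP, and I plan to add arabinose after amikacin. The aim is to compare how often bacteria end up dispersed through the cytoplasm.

Before you use that slot, give PAO1 a GFP reporter driven by a type III secretion system (T3SS) promoter. With arabinose-induced pBAD-GFP, fewer PAO1 bacteria show cytoplasmic spread in corneal cells than with the reporter, and faster stacks won't remove a difference between labels. The same plasmid and sugar combination cuts effector secretion in broth. My bet is that it also turns secretion down inside cells and would make your wild type look too much like the knockout, which stays in vacuoles.

Don't take comfort from seeing host cells die on schedule. Wild type kills about as fast with either label.

The knockout can't activate the reporter, so its present plasmid is a reasonable choice. You could add 200 µg/mL amikacin to both chambers at 3 hours, then 1% arabinose to the knockout alone half an hour later.

You won't see wild-type bacteria whose T3SS is off, which might flatter your escape frequency. Film with the two different labels, and report that frequency for T3SS-expressing bacteria.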